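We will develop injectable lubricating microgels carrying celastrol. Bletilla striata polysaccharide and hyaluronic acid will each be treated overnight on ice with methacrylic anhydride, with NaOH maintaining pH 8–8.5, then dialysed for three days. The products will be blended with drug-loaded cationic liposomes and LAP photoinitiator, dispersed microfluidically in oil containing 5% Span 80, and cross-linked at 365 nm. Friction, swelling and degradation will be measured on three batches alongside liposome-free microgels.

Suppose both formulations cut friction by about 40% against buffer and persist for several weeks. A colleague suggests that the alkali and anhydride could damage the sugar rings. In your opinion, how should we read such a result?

I would take the result at face value. The microgels lubricate and last for several weeks under the test conditions, and adding celastrol liposomes makes no evident difference to either property.

The colleague's concern would matter under much harsher conditions. Alkaline peeling and rapid chain cleavage are mainly problems of strong base or heat. At pH 8–8.5, hydroxide is at roughly micromolar levels or below, and keeping the reaction on ice slows degradation further. Methacrylic anhydride esterifies the hydroxyl groups projecting from the sugar rings and leaves the rings themselves intact. The NaOH neutralises the methacrylic acid released, and three days of dialysis removes the small by-products. Brief local rises in pH during addition might shorten a few chains, but those chains are then cross-linked into a network, where a modest loss of length matters little.

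Damage would also be a poor explanation for these observations. Extensively degraded polysaccharides would tend to form weak gels that disappear early, whereas these persist for weeks. Both formulations use the same modified polymers, so any minor change is shared and cannot distort their comparison. Friction and degradation are also measured on the finished particles, so the values already include whatever the synthesis did.

The roughly 40% reduction in friction can therefore be credited to the polysaccharide microgels themselves, which carry the liposomes without an apparent loss of performance. The methacrylation procedure can stay as planned.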